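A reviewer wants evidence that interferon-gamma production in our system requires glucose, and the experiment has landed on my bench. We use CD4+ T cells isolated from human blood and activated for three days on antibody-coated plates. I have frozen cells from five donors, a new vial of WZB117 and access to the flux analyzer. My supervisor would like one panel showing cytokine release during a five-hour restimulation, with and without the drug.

The usual move is to take the smallest dose that works without killing cells and trust respiration to compensate. The flaw is that WZB117 lowers oxygen consumption (OCR) in these cells from 1 µM, while glucose-driven acidification (ECAR) disappears only near 100 µM. I could blame glucose for a cytokine loss caused by weakened respiration.

Those figures rest on limited, short, serum-free measurements, and not every lab sees the same thing. I'll check them this way.

1. I'll record baseline OCR and ECAR in flux medium that has glutamine but lacks glucose.
2. I'll inject vehicle or 1, 5, 12.5, 25, 50 and 100 µM into separate wells and watch for about 25 minutes. This is the decisive stage, because an OCR decline now cannot result from keeping glucose out.
3. I'll bring glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to show that the acid comes from glycolysis. Glucose itself lowers OCR through the Crabtree effect, so comparisons must be time-matched.
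4. I'll compute glycolytic inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle), with ΔECAR being the rise after glucose. For retained respiration, I'll divide OCR just before glucose by baseline, then divide by the corresponding vehicle ratio.
5. I'll keep a dose only if it strongly inhibits glycolysis and leaves respiration and viability within vehicle scatter across donors. It must also pass after five hours in restimulation medium, since serum and glucose may change potency.
6. If every dose fails, as I expect, I'll regard WZB117 as inhibiting both pathways. The reviewer will get glucose withdrawal with add-back, or galactose substitution. Any substitute drug will face the same screen.

I'll also match the measured OCR decline with a respiratory inhibitor and see whether interferon-gamma falls similarly. That link is untested, and lower OCR alone won't prove that WZB117 acts directly on mitochondria.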